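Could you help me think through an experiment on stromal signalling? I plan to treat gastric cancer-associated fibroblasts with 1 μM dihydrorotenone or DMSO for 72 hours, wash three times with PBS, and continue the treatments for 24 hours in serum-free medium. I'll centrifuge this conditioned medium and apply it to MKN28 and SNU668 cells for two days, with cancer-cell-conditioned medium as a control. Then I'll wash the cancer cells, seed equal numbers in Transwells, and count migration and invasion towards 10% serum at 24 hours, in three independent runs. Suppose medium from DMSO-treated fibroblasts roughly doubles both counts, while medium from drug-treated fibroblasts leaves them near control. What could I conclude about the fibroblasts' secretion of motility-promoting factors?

The step to look at is the last 24 hours of conditioning. Three PBS washes would dilute free drug by a thousandfold or more, but you then add it back at 1 μM. Centrifugation removes cells and debris and leaves dissolved drug behind, so your cancer cells receive dihydrorotenone for two days along with whatever the fibroblasts secreted.

Could enough disappear to make this harmless? Two millilitres contains 2 nmol, and a few hundred thousand fibroblasts occupy roughly a microlitre. Even concentrating the drug a hundredfold, they would take up only about 5%, and these cells are already loaded. Plastic and metabolism may remove more, but rotenoids inhibit complex I at roughly nanomolar to tens of nanomolar concentrations. Even a 90% loss leaves 100 nM, with no serum to bind it.

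Washing the cancer cells before the Transwell is unlikely to undo this. The drug is lipophilic and binds tightly, and recovery from two days of respiratory inhibition could take much of the 24-hour assay. Equal seeding corrects for cell number but not for fitness. A direct halving of motility is quite plausible, and would cancel an intact twofold stimulation. Separately, four days of treatment could leave fewer fibroblasts, reducing output without changing secretion per cell.

You could conclude that medium from DMSO-treated fibroblasts promotes migration and invasion, but you could not conclude that the drug reduces secretion of motility factors. Collect the medium without drug after washing, and normalize it to viable fibroblast number. Also add 1 μM drug to DMSO-fibroblast medium and control medium after collection, to measure the direct effect. Since loaded fibroblasts can release drug, check the new medium by LC-MS or for acute inhibition of oxygen consumption. If medium free of active drug still fails to stimulate, altered secretion becomes a supported reading.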